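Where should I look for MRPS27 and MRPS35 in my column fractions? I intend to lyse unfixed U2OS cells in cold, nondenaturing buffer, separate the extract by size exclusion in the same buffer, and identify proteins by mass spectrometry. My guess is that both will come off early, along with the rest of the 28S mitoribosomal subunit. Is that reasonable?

Yes, expect them to elute together as part of the complex. The 28S proteins run as monomers when U2OS cells are fixed with 6% formaldehyde for 30 minutes and then extracted in SDS, where a complex depends on crosslinks to stay whole. Your sample stays native from lysis through separation, and the subunit resolves well under those conditions.

Go ahead with the run, use the assembled size to estimate the elution position, and locate the peak by overlaying MRPS27 and MRPS35 with the other 28S proteins.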